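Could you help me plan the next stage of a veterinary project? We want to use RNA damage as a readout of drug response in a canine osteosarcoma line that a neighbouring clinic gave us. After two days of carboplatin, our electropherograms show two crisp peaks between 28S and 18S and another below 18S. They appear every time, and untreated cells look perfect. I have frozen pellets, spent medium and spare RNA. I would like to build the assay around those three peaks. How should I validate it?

Run a Mycoplasma PCR on those pellets and that medium before building anything around the peaks. Chemotherapy usually gives diffuse rRNA fragments in clean cells, and infection can replace them with crisp bands. Your assay could end up working only in contaminated cultures. Repeats share their stock's infection, and perfect untreated traces do not exclude it. The evidence is narrow and may not extend to dog cells, so check directly.

1. Until the result arrives, record the peaks as possibly caused by contamination and assign no mechanism.

2. If it is positive, repeat with clean cells, or cure and retest yours first. A change to diffuse fragments implicates infection. Pursue specific cleavage only if the peaks persist in clean cells, where apoptosis or antiviral responses could explain them.

3. Run a carboplatin dose and time series, extracting untreated controls alongside. Smearing that grows with exposure while controls stay intact argues against handling damage.

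4. Divide the total abnormal area, including diffuse signal, by the combined 28S and 18S areas. Keep boundaries constant and normalize this disruption index to matched controls. Published values use a proprietary algorithm and may differ.

5. Choose doses that leave more than about 5 ng/µL of RNA. List samples too degraded to score, since omitting them understates the response.

6. Probe northern blots for both ends of canine 28S. Bacterial rRNAs near 1.5 and 2.9 kilobases can pass for fragments, and even confirmed canine fragments could result from infection.

7. Verify death through counts below pretreatment numbers, failure to regrow without drug, and increased sub-G1 DNA.

In clean cultures, you can then describe disruption as associated with cell death, without naming a nuclease or pathway. Keep an independent survival assay, because cells can die with a low index, as can happen with taxanes.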